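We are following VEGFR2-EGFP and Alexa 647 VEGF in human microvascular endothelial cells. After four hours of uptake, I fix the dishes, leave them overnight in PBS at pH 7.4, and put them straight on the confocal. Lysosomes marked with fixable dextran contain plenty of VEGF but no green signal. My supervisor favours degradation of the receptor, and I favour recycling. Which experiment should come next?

Choosing either answer now would treat invisible receptor as absent receptor. Lysosomal EGFP can stay dark even after fixation and a night in PBS, so first see whether permeabilization reveals it.

Repeat the uptake in paired dextran-loaded dishes, including untransfected cells and cells without VEGF. Fix for 15 minutes in 4% paraformaldehyde. Keep one set intact, and incubate the other for 20 minutes at room temperature in neutral PBS containing 0.25 mg/mL saponin. Image everything in neutral buffer without changing settings.

Compare green intensity above background inside dextran-positive structures. You can stain the saponin set for LAMP-1, but keep dextran for scoring, since LAMP-1 also includes late endosomes, where GFP may survive better.

Recovered fluorescence shows that the tag was delivered, and the VEGF-free dishes tell you whether ligand drove it. Such recovery has little documentation, and trapped acid has not been proved responsible. If nothing appears, follow up with a VEGFR2 antibody and lysosomal protease inhibitors. Also immunoblot total receptor over 24 hours. A decline supports degradation, although steady levels cannot exclude delivery.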